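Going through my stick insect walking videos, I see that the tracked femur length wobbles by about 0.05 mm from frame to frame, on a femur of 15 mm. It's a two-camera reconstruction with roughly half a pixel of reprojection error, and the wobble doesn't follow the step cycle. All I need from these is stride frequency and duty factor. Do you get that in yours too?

That much wobble is normal for a two-camera reconstruction, and you can carry on. It amounts to about 0.3 percent of femur length, and half a pixel of reprojection error is respectable. Each end of the femur is located with a little independent error in every frame, so the distance between them always jitters. A calibration problem or a landmark that shifts with leg posture would tend to follow the step cycle, which yours doesn't.

Stride frequency and duty factor depend only on when the foot lands and lifts, so your effort is better spent on those timings:

- Use one rule for stance throughout, such as a threshold on tarsus speed relative to the substrate, and check it by eye on a dozen steps.
- If you smooth the tracks, use a light, zero-phase filter, since heavy smoothing blurs the transitions.
- Check your frames per stride. With 50, a one-frame error shifts duty factor by 0.02, so average over several strides of steady walking.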